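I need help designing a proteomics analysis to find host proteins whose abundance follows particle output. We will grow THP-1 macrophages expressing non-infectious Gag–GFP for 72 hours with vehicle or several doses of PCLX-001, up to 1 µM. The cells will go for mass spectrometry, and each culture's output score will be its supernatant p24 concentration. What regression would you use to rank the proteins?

Change the output score first, or your associations could come out backwards. At 1 µM, these cells give about three times as much supernatant p24 while particles become undetectable. ELISA includes soluble antigen, so it would score blocked cultures as your best producers.

Clear each culture's medium, ultracentrifuge it through 20% sucrose and blot the pellet for Gag within the linear range. Verify recovery using treated medium spiked with vehicle supernatant. Then regress pelleted Gag on each protein's abundance, using a censored model that treats empty lanes as below detection.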